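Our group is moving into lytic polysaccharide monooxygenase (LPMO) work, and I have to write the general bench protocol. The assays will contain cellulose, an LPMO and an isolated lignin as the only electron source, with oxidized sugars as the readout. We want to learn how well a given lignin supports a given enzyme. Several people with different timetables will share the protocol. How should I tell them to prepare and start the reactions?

Have everyone add unsoaked lignin and enzyme to the cellulose at the same time. Make this explicit, since someone will otherwise save time by mixing the solids a day early. For MtLPMO9 with wheat-straw lignin and phosphoric acid swollen cellulose (PASC), 24 hours of such contact at 50 °C reduces the eventual yield, although everything stays in the tube. A useful lignin or enzyme could therefore be underrated.

For that combination, begin with 2% w/v PASC, 10 mg/mL lignin and 25 mg enzyme per gram of PASC, shaken at 1100 rpm for 24 hours at 50 °C. Adjust the temperature to suit other enzymes.

The penalty varies from lab to lab and may not apply to other materials or to briefer, cooler waits, so write a check into the protocol. Anyone wanting to premix should run both schedules in triplicate, with no-enzyme blanks and identical time after enzyme addition. A shortfall larger than the replicate spread rules that schedule out. Approve premixing only where it matches or beats simultaneous addition.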